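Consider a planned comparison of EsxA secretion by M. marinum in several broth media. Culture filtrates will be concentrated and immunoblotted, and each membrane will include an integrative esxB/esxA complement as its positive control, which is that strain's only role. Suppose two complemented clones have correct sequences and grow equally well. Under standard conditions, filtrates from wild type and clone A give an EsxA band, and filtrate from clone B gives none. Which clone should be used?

A filtrate band appears when the EsxA released into broth exceeds the blot's detection limit. Growth in Dictyostelium is a different outcome, and an integrated complement can restore it without producing that band. A blank lane therefore cannot disqualify a control for growth in amoebae.

Here, however, the control exists to show that secreted EsxA can be detected on each membrane. The screening measurement and the required outcome are identical, so clone B fails, whatever the reason for its blank lane. An infection would add nothing to this choice. Require the band and use clone A.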